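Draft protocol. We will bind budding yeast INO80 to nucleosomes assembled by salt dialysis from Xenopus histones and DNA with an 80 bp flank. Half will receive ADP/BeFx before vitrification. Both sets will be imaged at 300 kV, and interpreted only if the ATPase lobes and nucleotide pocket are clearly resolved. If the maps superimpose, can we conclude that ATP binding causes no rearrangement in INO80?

Comments. A reviewer's first objection would be that blurry maps conceal movement, but your resolution requirement answers it.

The weaker point is that a general negative claim would rest on an enzyme bound to another species' version of its target. A substitute can bind well while keeping the enzyme from responding fully, probably by stabilising its ground state. Two conditions then look the same however sharply they are imaged.

The substitute here is the frog octamer, on which yeast INO80 does look alike with and without this analog. You would be dismissing a change that occurs on yeast nucleosomes, where the lobes close and more DNA unwraps. Superimposable maps would support a statement about the Xenopus substrate alone.

A claim about INO80 itself requires histones matched to it, so please revise as follows.

1. Assemble nucleosomes with yeast H2A, H2B and H3. Retain Xenopus H4, which affects rates by twofold or less.
2. Before freezing, compare them with the original nucleosomes on identical DNA, using 40 nM enzyme and 10 nM substrate at 10°C. Expect sliding to be tens of times faster.
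3. Image the new substrate with and without ADP/BeFx. Classify the pooled particles and trace each back to its condition.
4. Compare nucleotide occupancy, lobe closure, unwrapping and Arp8 module density. Keep good particles that lack the module's density, since they may be the activated ones.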